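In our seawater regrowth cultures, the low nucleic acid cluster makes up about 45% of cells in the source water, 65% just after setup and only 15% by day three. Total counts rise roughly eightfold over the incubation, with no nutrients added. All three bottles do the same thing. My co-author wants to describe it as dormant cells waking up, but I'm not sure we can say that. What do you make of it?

I wouldn't call it waking up. The likeliest explanation is that high nucleic acid (HNA) cells outgrew the rest. For every 100 cells at setup, you had 65 low nucleic acid (LNA) and 35 HNA cells. By day three you have 800, of which 120 are LNA and 680 HNA. The LNA cluster therefore nearly doubled, and the HNA increase needs only one doubling every 17 hours or so, which is ordinary for diluted seawater without added nutrients.

I'd consider three things, in this order:

1. Fast growers took over once grazing and competition were relaxed. LNA cells are often small-genome organisms such as SAR11, which are active but slow, so low fluorescence doesn't establish dormancy.

2. Setup selected for small cells. If your medium is 0.2 µm filtered coastal water, it can still hold roughly a tenth of the original cells, mostly LNA because they're small enough to pass. With a 10% inoculum, that would supply about half your starting cells, enough to explain the rise from 45% to 65%. Prefiltering the inoculum could also contribute by removing larger HNA cells, as could background noise in the LNA gate at low counts.

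3. Some LNA cells gained nucleic acid and crossed into the HNA gate. This is possible, but your counts neither require it nor rule it out.

The quickest check is to plot absolute counts for each cluster, with gates checked against beads and a stained buffer blank. Don't subtract filtered seawater as the blank, since it contains real cells. LNA numbers falling while HNA numbers rise, before the total changes, would hint at conversion. Next time, count the source water, inoculum and medium separately, since passage varies with membrane and batch. Incubate a medium-only bottle too, and sample every 6 to 12 hours. Sorting both clusters at setup for 16S sequencing would show which one the eventual winners came from. Claiming dormancy would also need evidence that those cells started out inactive, for example from single-cell activity labelling.

For now, you could write: "HNA cells increased about 19-fold and LNA cells about twofold, consistent with preferential growth of HNA populations, although transitions between clusters cannot be excluded."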